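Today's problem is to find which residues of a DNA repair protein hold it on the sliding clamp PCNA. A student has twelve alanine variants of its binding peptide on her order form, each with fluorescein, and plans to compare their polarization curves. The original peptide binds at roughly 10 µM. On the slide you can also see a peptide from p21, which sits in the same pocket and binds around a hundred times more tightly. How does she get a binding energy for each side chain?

She should move the dye to p21. Her weak variants would barely bind at practical protein concentrations, and labeling could make some insoluble, so her energies would be unreliable.

She checks that labeled p21 peptide dissolves, measures its Kd, and adds enough PCNA to bind half. Her original peptide, unlabeled, must drive polarization down toward the free-tracer value. Then she titrates each unlabeled variant and fits the full competitive equilibrium for Ki. Each substitution costs RT ln(Ki of variant/Ki of original). Variants that barely compete give only lower bounds.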